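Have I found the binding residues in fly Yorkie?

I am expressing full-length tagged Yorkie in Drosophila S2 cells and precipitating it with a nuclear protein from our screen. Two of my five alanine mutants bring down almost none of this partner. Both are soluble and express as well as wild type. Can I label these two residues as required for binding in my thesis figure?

Best answer: Full-length Yorkie still carries its inhibitory site, S168. A distant substitution could raise phosphorylation there and reduce binding without removing any contact, and expression would look normal.

Confirm your isoform's numbering, then run wild type, S168A, and each mutant with and without S168A together. Blot the precipitates for Yorkie, partner and phospho-S168, dividing the last two by Yorkie. Compare singles with wild type and doubles with S168A. If phosphorylation rises and the double recovers binding, the residue probably acts through regulation. Loss on both backgrounds suggests a contact, provided you exclude misfolding.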